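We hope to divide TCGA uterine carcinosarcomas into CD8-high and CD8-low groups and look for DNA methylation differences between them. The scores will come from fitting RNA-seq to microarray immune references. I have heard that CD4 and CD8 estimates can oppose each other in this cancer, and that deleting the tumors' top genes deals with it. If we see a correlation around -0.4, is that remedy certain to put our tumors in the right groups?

Your scores arise from finding the mixture of reference profiles that matches each tumor with the least squared error. A residual ten times larger therefore weighs a hundred times more, and trimming the references leaves in genes that are extreme only in tumors. A few such genes probably transfer signal between the very similar CD4 and CD8 profiles. The anticorrelation itself does occur in your setting, and it weakens when the tumors' top signature genes are removed.

That does not make correct grouping certain. The remedy is workable, but it has not been shown to make estimates more accurate. The references may be too alike to separate, and the discarded genes may hold true subset differences. It is still your best bet, so do it before assigning groups.

1. Work with this cancer alone, batch-correcting tumors and references in one step. Keep one representative of any cell types correlated at 0.9 or above, and discard the combined list of each reference's top 1% most expressed signature genes.

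2. Fit by nonnegative least squares and compute Pearson's r for CD4 against CD8 over all tumors.

3. At -0.3 or below, pick out the most expressed signature gene still present in each tumor. Take every one of those genes out of all tumors and all references, then refit. Keep going until r rises above -0.3.

4. Verify that genes distinguishing the subsets are still included. Publish the removed genes with the original and final correlations. Because you stop on that final value, it is neither evidence of success nor a biological result.

5. Compare the estimates with CD4 and CD8 staining, since your methylation contrast depends on separating the two.

Should staining disagree, the markers run out or the anticorrelation persist, first try a single combined T-cell reference and ask about total T cells. That requires a new fit, because the subset coefficients are not comparable and cannot be added.

At -0.4, go ahead with pruning, and label the groups by CD8 only once staining supports that reading.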